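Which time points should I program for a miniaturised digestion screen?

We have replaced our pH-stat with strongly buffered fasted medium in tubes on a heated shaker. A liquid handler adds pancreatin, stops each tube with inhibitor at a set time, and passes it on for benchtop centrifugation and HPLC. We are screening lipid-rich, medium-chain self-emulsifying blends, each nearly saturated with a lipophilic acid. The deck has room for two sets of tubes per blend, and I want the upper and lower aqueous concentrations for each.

Best answer: The usual layout pairs an undigested tube with a 60-minute tube and treats them as the limits. Its flaw is that concentration need not move in one direction. Drug can drop into dense oil and precipitate soon after lipase is added, then partly redissolve, so your lowest value falls between the two readings. Using tubes does not remove that risk.

Keep the undigested set, collected when dispersion finishes. It should give the upper value, because drug in fine droplets remains in the supernatant. Program the other set to receive inhibitor about 5 minutes after pancreatin, timed separately for each tube.

Remove a mixed aliquot for total drug, centrifuge every tube alike, and set the tip height above any oil lying on the pellet. Check that 100 × supernatant / total is high before enzyme and much lower afterwards. Rank blends with different loadings by absolute concentration.

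Few compounds have been examined this way, and your enzyme activity may shift the dip. Run one blend through 5, 10, 15, 30 and 60 minutes before fixing the program.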